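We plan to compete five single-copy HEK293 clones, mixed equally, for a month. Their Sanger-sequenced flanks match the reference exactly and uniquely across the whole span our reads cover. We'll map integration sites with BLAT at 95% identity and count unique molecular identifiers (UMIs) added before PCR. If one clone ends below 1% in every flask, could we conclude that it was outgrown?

Most people would worry about uneven amplification, but your UMIs count each starting molecule once.

What catches my eye is a fixed threshold applied before anything is counted. Such rules remove real cases that lack the expected property. Sizing DNA around an excised transposon, for instance, can pass over a true fly mutant whose lesion may be tiny and distant. In cell lines, 95% identity can erase even a dominant clone, probably because all its reads share a local difference from the reference.

For that to happen, though, a clone's flank must align poorly, and you know that all five match perfectly. Scattered sequencing errors won't single one out.

So yes, you could conclude that it was outgrown. Keep your cutoff, divide each site's distinct UMIs by the total for the five, and report the fall from the starting 20%.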